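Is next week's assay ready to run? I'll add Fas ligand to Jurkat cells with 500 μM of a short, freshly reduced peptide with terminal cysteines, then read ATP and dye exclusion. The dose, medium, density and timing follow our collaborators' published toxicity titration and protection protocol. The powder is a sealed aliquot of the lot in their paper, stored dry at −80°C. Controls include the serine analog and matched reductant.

Relying on another group's result is risky when your reagent shares only a name with theirs. For cysteine-ended peptides, ordering from the printed sequence can lose the acetyl and amide caps, and turn a protective compound into one that harms the cells.

For that to happen, there has to be a separate synthesis in which the ends come out differently. Your powder is from their own lot, so its termini are the ones they used, and you're working under the conditions for which they established the dose. There's nothing to reorder or compare. Run it as written, adding the peptide and Fas ligand together.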